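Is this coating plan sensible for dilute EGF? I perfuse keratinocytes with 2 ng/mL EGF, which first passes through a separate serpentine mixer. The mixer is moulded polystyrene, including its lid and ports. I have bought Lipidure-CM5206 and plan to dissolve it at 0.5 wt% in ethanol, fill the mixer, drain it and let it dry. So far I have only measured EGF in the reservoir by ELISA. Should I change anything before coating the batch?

Go ahead with ethanol. The solvent becomes a concern when the walls are PDMS, where this MPC polymer applied from pure ethanol can leave protein adsorption almost unchanged. There you would use 0.5 wt% in 1:9 (v/v) ethanol/chloroform, which probably anchors the chains by swelling the rubber.

Your mixer is polystyrene throughout. That plastic is routinely coated from ethanol, and chloroform would attack it. Fill, drain and dry as you planned, then rinse with buffer. Run your ELISA on an outlet sample to confirm the dose reaching the cells.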